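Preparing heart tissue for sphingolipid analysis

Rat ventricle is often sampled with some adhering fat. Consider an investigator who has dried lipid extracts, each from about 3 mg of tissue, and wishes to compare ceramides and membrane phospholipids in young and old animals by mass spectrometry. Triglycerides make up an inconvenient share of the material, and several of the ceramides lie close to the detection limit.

Partition each extract once between 2 mL of hexane and 1 mL of methanol containing exactly 2% water by volume, then centrifuge and analyze the lower layer. This removes most triglycerides and cholesteryl esters while retaining phospholipids and hexosylceramides. Avoid the customary 95% methanol, because water drives ceramides into hexane with no evident regard to chain length. Relative to anhydrous methanol, 2% water costs about a quarter of their signal, whereas 5% costs more than half. These proportions may vary with tissue, so check both layers of a pooled sample first.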